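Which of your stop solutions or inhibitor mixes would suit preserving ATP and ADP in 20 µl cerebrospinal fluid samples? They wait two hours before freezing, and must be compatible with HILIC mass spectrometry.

I don't supply products, but I'd use cold acetonitrile and methanol, added at collection. This precipitates the enzymes and leaves an extract suited to HILIC.

1. Prepare tubes containing 80 µl of 1:1 acetonitrile and methanol with 0.125 M formic acid, chilled to -20 °C. The acid helps stop enzymes that survive solvent alone. Add isotope-labelled ATP and ADP just before use.
2. Add the 20 µl of CSF immediately and vortex. If you need strictly extracellular nucleotides, first spin out cells for five minutes at about 500 g and 4 °C, because solvent releases their ATP.
3. After about three minutes on ice, neutralize with 9 µl of 15% (w/v) ammonium bicarbonate to limit acid hydrolysis. Let the gas escape before capping.
4. Hold on ice for the two hours, or on dry ice if available, then store at -80 °C.
5. Before analysis, spin at 16,000 g for ten minutes at 4 °C. Inject 2 to 5 µl onto a zwitterionic HILIC column rated for high pH, using 10 to 20 mM ammonium carbonate near pH 9. Add acetonitrile to the extract if peaks broaden.

If neutralizing at collection is impractical, use the same solvent without acid, provided it passes the recovery test below. If solvent isn't allowed there, 5 mM EDTA on ice is the fallback, though it can suppress ionization. It must exceed CSF's combined calcium and magnesium, roughly 2.5 mM, since either supports ATP breakdown. Avoid perchloric acid and phosphatase inhibitor cocktails, whose salts interfere, and don't rely on ARL 67156, which inhibits only partially.

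Before using real samples, spike pooled CSF and compare immediate freezing with the two-hour hold, aiming for agreement within 15%. An ATP-only spike will reveal conversion to ADP. Check sensitivity too, since CSF ATP can be low nanomolar and you are diluting about fivefold.

Record any bloody taps, as even slight blood contamination can swamp the true signal.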